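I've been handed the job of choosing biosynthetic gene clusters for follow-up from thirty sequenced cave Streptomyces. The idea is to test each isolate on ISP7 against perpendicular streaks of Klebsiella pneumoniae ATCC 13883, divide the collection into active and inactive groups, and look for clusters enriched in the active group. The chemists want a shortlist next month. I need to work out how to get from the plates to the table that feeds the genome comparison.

Most people would measure the clear gap beside each producer and code every zero as inactive. That would put errors into my table before I touched a genome. On ISP7, this Klebsiella grows close to some cave Streptomyces yet is partly or completely inhibited farther away. Those producers would land in my negative group, and a cluster responsible for their activity would look irrelevant. The labels have to come from the entire streak.

First, I'll inoculate each isolate as one central line on a square ISP7 plate, set up a matching plate with an inactive isolate, and incubate them for 7 days at 28°C.

Next, I'll grow the indicator overnight on LB agar at 37°C and suspend several similar colonies in LB broth to an OD625 of 0.08–0.13. I'll swab it perpendicular to the producers, with streaks 2 cm apart, and leave the plates overnight at 37°C.

Then comes the part that decides the shortlist. I'll compare every streak with the control from the producer's edge to the far tip, noting where each affected zone starts and stops and whether inhibition is complete or partial.

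Anything ambiguous gets replicate streaks, swabbed toward and away from the producer, alongside the control. A zone recurring at the same distance with even controls earns an active label. If it tracks the swab, appears in the control or doesn't return, I'll correct the inoculation or plates and retest before assigning a label.

I shouldn't assume that distant zones mark a special class of compound, since their cause is unsettled. An antibiotic might work better when diluted, or the producer might protect nearby cells from an ordinary inhibitor.

I'll keep zone position in its own column, code inhibition anywhere along the streak as active, and run the cluster comparison on those labels.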